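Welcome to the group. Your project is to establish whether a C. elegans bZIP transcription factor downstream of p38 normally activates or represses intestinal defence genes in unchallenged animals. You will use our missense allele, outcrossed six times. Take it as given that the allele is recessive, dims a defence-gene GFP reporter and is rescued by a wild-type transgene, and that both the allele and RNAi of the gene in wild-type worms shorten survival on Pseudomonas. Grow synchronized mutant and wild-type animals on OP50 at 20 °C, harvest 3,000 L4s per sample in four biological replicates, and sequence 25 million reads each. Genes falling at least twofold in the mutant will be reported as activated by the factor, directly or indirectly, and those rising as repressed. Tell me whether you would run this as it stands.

The sequencing design is adequate. Four replicates at 25 million reads should detect twofold changes in reasonably expressed genes, six outcrosses and rescue argue against a background mutation, and OP50 suits a question about unchallenged animals. Indirect effects are already allowed for in the wording.

The interpretation, however, requires the missense allele to behave as a loss of function. Recessiveness and rescue are consistent with that, but do not establish it. A factor downstream of p38 could repress its targets until phosphorylation converts it into an activator. A missense protein that still bound DNA but no longer responded to the kinase would then be stuck repressing. It would dim the reporter, and could be recessive and rescuable if wild-type protein displaced it or dimerized with it.

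The RNAi result appears to close this gap, but it concerns survival during infection. Removing such a switch would prevent full induction and shorten survival, even if basal defence expression stayed level or rose. Locking it in the repressing state would shorten survival too. The missing observation is what removal of the protein does to expression in unchallenged worms. The allele may well be a simple loss of function, but if it is not, the experiment could label genes as activated when the factor normally represses them, and further replication would not reveal the error.

The experiment should not run as it stands. Add a verified deletion null, grown and sequenced alongside the wild type and missense mutant with the same replication, and base the calls of activation or repression on the null against the wild type. Confidence is high that the present evidence leaves the direction unsettled, while how the missense protein actually behaves remains open.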